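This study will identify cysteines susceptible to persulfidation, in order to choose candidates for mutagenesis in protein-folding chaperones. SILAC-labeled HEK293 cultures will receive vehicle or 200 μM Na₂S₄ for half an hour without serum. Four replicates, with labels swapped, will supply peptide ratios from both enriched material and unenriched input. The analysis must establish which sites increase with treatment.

The usual approach is to add a donor and count on broad induction, which can fail when the donor is a sulfide salt. In HEK293 cells, 30 minutes with 200 μM NaSH or Na₂S increases almost no sites measurably. Findings with those salts vary among laboratories, with total signal rising in several other cell types, so they need a local pilot. Our donor, however, is the polysulfide Na₂S₄. It reacts directly with thiols and raises nearly all quantified sites under these conditions. Expecting broad induction is therefore correct, and the work will follow these steps.

1. We will treat the cultures as planned, quench with trichloroacetic acid, and label with iodoacetyl-biotin under denaturing conditions.

2. We will combine each heavy and light pair, digest the mixture, and reserve some as unenriched input.

3. We will capture labeled peptides on streptavidin, release them with TCEP, alkylate them and acquire spectra. Eluted peptides without cysteine will be excluded.

4. We will express every measurement as treated over vehicle, allowing for the label swaps. Detection alone will not count as induction, because untreated cells already yield many putative persulfide peptides.

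5. We will divide each ratio by the median ratio of non-cysteine peptides in the matching input. Centering on the eluate's own median would erase the widespread increase that this donor produces.

6. We will call a site increased if it is quantified in at least three of four replicates, rises at least 1.3-fold, and reaches p ≤ 0.05 in a one-sample t-test of log ratios against zero.

The report will state that identification is indirect, since elution removes the extra sulfur. It will describe the sites as susceptible, without assuming that endogenous H₂S modifies the same ones. Susceptibility is what this study asks about, so we will proceed with Na₂S₄ as designed.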